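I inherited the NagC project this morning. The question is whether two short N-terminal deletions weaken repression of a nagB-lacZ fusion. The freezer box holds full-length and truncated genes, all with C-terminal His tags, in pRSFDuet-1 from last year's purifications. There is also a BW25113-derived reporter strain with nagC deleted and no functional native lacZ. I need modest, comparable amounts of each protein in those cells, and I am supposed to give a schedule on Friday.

I should put these plasmids straight into the reporter strain and titrate IPTG before scheduling any cloning. My reflex says that T7lac without DE3 gives nothing, or a fixed leak. But at high copy it can give adjustable expression exceeding a scarce regulator's native amount. Host polymerase may be responsible, though that is untested, and the evidence is too slim to borrow doses from.

I'll try 0, 3, 5, 10 and 15 µM, plus 100 and 1000 µM, harvest at OD600 0.6, and normalize an anti-His blot to total protein. Then I'll choose a separate dose for each construct to equalize the bands. The reporter assay gets an empty vector at each of those doses, since zero IPTG does not mean zero NagC.

The deletions need particular care. Changes near the start of a gene can leave no detectable protein here even when purification worked, and a missing protein would look like failed repression. I'll compare only similar abundances. The week of subcloning stays in reserve for a blank or flat blot.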